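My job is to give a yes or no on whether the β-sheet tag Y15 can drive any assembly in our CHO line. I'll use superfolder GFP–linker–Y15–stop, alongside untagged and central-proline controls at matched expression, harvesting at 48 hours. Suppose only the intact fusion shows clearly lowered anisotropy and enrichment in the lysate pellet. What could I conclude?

Simple overexpression is the obvious objection, but equally expressed controls dispose of it. I do notice that the working peptide finishes the chain, and location can alter what a small module does. Y15 in that position assembles weakly on this cargo, though no one knows why. Putting it first, or following it with HA, gives stronger assembly.

So my fusion may well underperform. Could that change my answer? It could hide real assembly, but it can't create a positive that both controls lack, and I'm not being asked how much. Even diffuse images wouldn't overturn the result, since clusters can be too small to see.

I'll run the construct unchanged and, given that outcome, report yes: Y15 drives assembly here, even from the extreme C-terminus.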